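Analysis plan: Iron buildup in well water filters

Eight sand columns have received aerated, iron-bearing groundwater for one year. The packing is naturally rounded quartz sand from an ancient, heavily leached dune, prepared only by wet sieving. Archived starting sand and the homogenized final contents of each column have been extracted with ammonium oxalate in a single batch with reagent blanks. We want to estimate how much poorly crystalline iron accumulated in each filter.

Accumulation will be estimated by subtracting the starting pool from the final pool.

This requires the packing's own contribution to remain roughly steady. That assumption fails for freshly crushed silicate rock, which loses extractability as water passes through it, probably through removal of fines and fresh fracture surfaces. Our sand is uncrushed quartz with a long history of natural leaching. It has no such temporary reactivity to lose, so the archive is a suitable baseline and no additional leached control is needed.

Iron in moles will be computed as (extract molarity − reagent blank molarity) × liters of extract × dry mass of packing / dry mass extracted. The mean archive content, scaled to each column's starting mass, will be deducted from that column's final amount. We will present all eight differences and their mean, with an interval that includes uncertainty in the shared baseline.

A positive difference will be reported as accumulated oxalate-extractable iron and interpreted in the customary way, as an estimate of poorly crystalline iron deposited during service.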